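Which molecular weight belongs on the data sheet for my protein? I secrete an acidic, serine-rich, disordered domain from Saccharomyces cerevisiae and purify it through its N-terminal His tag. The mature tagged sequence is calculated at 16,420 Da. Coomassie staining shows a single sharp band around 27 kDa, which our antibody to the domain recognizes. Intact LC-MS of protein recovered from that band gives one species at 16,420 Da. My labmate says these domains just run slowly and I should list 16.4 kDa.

Your labmate is right. List 16.4 kDa, and add that the protein migrates near 27 kDa on SDS-PAGE so that the next user knows where to look.

With secreted yeast proteins of this composition, a high band can sometimes conceal a truncation. That happens when a protease removes part of the chain and O-mannosylation slows the remainder enough to outweigh the loss. Recovery on nickel resin offers little reassurance in that situation, since fragments without the tag can come along, probably through clusters of native histidines.

The intact mass answers that concern for your sample. You measured the material from the band itself, and it matches the complete, unmodified, tagged chain. That accounts for both ends and leaves no extra mass for sugars. Terminal sequencing and mannosidase digestion would add nothing that your data sheet needs.

The ordinary explanation fits well. Acidic, disordered proteins often bind less SDS than the marker proteins do and so travel more slowly. Record the calculated, measured and apparent masses, and use 16,420 Da for your molarity calculations.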